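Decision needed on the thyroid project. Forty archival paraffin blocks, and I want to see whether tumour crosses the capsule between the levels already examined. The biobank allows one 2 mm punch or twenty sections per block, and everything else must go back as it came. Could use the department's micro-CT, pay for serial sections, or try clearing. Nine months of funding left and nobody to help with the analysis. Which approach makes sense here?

I'd use micro-CT on the intact blocks, then spend the section allowance confirming suspicious sites. It is the only option that surveys the full depth and preserves the block. Twenty sections cover only about 0.1 mm, and clearing would be limited to a punch that could easily miss the invasion.

The main risk is weak contrast between tumour and capsule. Results in unstained wax vary between laboratories and tissues, so pilot it first:

- Get the biobank's agreement to scanning, and ask whether deeper sites can be reached, since trimming down also consumes tissue.
- Scan three or four blocks, including one with known invasion. Start unstained at 50 to 60 kV with 10 to 15 µm voxels, then rescan suspicious regions more finely. If the capsule is faint, try a longer scan with drift correction and phase retrieval, which can reduce blur and noise, provided the scan time is feasible for forty blocks.
- Compare with the existing H&E slides. Continue only if you can follow the capsule and recognise the known breach within the first month.
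- Score blocks by eye as breached, intact or uncertain, skipping segmentation. Use sections for shallow findings and a targeted punch for deep ones, and budget a few hours of a pathologist's time.

Aim to finish scanning by month four and histology by month six. If the pilot fails, pay for twenty sections per block, spaced as widely as the biobank permits, and report it as additional sampling that cannot exclude deeper invasion.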